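A biochemist naturally assumes that valinomycin merely discharges the voltage across a vesicle membrane, letting a charge-moving enzyme run faster. But it can also inhibit one nitric oxide reductase directly. The two effects may cancel, making the enzyme seem to move no charge.

An embryologist likewise trusts Smad6 to block only BMP signalling in sea urchins. At slightly higher doses it also suppresses responses to Nodal, probably through related machinery, and exaggerates BMP's role in patterning. Each tool has a second action that gets entered under the first.

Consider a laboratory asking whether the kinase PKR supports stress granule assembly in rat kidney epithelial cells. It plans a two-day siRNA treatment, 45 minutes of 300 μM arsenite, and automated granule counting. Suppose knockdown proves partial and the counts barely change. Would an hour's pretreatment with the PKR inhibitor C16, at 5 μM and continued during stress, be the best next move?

The fallback equates a reagent with its target, just as those experiments do. Here the intended action is on signalling, and a second could fall on assembly itself. As with Smad6, the error would be exaggeration: a dramatic loss would suggest that residual PKR had been doing the work.

This C16 regimen does largely abolish granules, but it leaves the kinase signal, eIF2α phosphorylation, undiminished. It also displaces the RNA-binding proteins HuR and TIA-1 into the cytoplasm, where they may prevent mRNA from clumping.

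More complete genetic depletion is the better next step, because lowering the dose, which works for Smad6, is untested here. Anyone trying C16 should vary dose and timing, measure eIF2α phosphorylation, and plot YB-1 granule signal against the nuclear to cytoplasmic HuR ratio, seeking PKR inhibition that leaves HuR in place.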